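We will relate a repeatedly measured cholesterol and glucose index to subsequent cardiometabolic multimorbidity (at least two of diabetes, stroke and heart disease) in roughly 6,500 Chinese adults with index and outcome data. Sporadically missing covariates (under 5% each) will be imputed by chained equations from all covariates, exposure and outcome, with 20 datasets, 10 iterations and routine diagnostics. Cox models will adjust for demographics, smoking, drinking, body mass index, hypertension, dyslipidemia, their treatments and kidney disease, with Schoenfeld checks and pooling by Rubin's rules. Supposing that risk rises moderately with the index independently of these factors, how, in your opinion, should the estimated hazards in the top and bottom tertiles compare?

I'll follow the signal from the blood sample to the hazard ratio. Cholesterol and glucose vary from day to day, so some people will land in the wrong tertile. That tends to weaken a gradient, but repeated measurement reduces the problem, and swaps between the top and bottom thirds should be uncommon. Glucose also helps define diabetes, so part of the signal may travel through that component of the outcome. This limits what I could claim about mechanism, but it doesn't undo the association we are supposing.

Next the records pass through imputation. Could filled-in covariates distort the adjustment enough to manufacture an association? The index and outcome are observed, and fewer than 5% of values are missing for any covariate. Including exposure and outcome in the imputation preserves their relationships with the confounders, ideally with the outcome represented by the event indicator and cumulative hazard. To produce a moderate spurious effect, those few missing values would have to belong to a powerful confounder and differ drastically from their predictions. Sporadic gaps make that implausible. Twenty datasets are adequate, and Rubin's rules carry the imputation uncertainty into the interval.

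Then I reach the Cox model, where adjustment for dyslipidemia and its treatment could absorb some of the cholesterol signal. But the premise is that risk rises independently of those factors, so that remaining gradient is exactly what the model estimates. The Schoenfeld checks address whether one ratio reasonably summarizes follow-up.

I therefore expect a moderately higher hazard in the top tertile than in the bottom, with the middle tertile between them. A pooled hazard ratio of roughly 1.3 to 2 would illustrate a moderate effect, although the actual value depends on the slope and spread of the index. With a few hundred events, a ratio around 1.5 would probably have an interval excluding 1, and a complete-case analysis should give a similar, somewhat less precise estimate.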